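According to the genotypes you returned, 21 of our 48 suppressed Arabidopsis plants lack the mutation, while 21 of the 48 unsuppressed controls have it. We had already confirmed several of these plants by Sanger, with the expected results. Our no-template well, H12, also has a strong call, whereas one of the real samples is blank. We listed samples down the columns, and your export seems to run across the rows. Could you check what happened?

A row versus column mismatch is the likeliest explanation. It would swap 24 samples from each group if they were listed consecutively, close to your 21. Please set these calls aside for now.

That alone cannot explain H12, which comes last in either order. If the blank sample is A1, the plate was probably also rotated 180 degrees. Otherwise, we need to look for a loading error or contamination. Also, 96 plants plus a control need 97 wells, so was one omitted or run separately?

Please send your plate map, the blank sample's ID and the Sanger results. We will need to match raw calls by physical well and confirm that one mapping explains both the blank and every Sanger genotype. Failing that, we should rerun from your original DNA with asymmetrically placed controls.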